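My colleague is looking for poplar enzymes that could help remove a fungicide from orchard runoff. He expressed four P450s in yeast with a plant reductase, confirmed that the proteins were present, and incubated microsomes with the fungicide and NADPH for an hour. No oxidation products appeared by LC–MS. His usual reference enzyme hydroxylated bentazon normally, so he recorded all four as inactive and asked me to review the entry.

Feed the fungicide to induced cultures for 24 hours before recording any enzyme as inactive. Grow empty-vector yeast alongside them, and compare supernatants by LC–MS for oxidized products above that background. Microsomes can miss turnover that whole cells reveal, as happens with pinoxaden. Whether this fungicide behaves similarly is unknown, and feeding is how to check. Expression and the bentazon control cannot settle it, since each format needs a positive control on the fungicide itself. If none exists and both formats stay blank, write "not detected, assays unvalidated for this substrate."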